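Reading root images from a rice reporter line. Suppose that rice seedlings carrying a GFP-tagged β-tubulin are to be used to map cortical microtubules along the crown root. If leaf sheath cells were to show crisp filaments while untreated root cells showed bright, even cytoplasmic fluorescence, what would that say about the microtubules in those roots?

Meaning: The arrays may be intact but unlabelled. Arabidopsis GFP-TUB4 under its native promoter labels shoot microtubules while remaining cytosolic in roots, so check for the same behaviour in rice. A bright signal argues against weak expression.

Test: Stain sibling roots with anti-tubulin antibody. Intact stained arrays alongside diffuse GFP point to poor incorporation.

Action: The T166A substitution fixes root labelling for Arabidopsis TUB4, but cannot be assumed to work in rice. If staining reveals arrays, map them by antibody, and accept a replacement live reporter only once it shows root filaments.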